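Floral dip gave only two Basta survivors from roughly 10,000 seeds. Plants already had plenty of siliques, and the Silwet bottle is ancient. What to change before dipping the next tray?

Dip younger plants, and replace the Silwet while you're at it. You got 0.02%, against a usual 0.5 to 1% or so, and plant age is the likeliest reason because Agrobacterium has to enter young buds before the gynoecium closes.

1. Use plants with many unopened buds and few siliques. If the next tray is already too old, cut back the bolts and dip the regrowth about a week later, removing any siliques.
2. Use fresh Silwet L-77 at 0.02 to 0.05%. Leaves should wet evenly, so beading means the surfactant isn't working.
3. Grow Agrobacterium from a fresh, PCR-checked colony and resuspend to an OD600 of about 0.8 in 5% sucrose.
4. Dip for 10 to 30 seconds with gentle agitation, then keep the plants covered and out of strong light overnight.
5. Dip again five to seven days later to catch new buds.

Sow a known resistant line and wild type alongside the next selection. If the resistant line struggles, your Basta treatment is too harsh. If the rate stays low with good plants, dip a proven vector in parallel: success with that points to your construct, perhaps a toxic insert needing an inducible promoter, while failure of both calls for a fresh GV3101 stock.

Keep and genotype the two survivors, as they may well be usable lines.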